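When does a fraction deserve its name? I've been reading that the solid which calcium precipitates from mild seaweed extracts gets weighed as alginate, although it includes other material, such as fucose-rich polysaccharide. The reported yield can be far too high.

Likewise, bacterial protein that survives protease treatment of infected cells gets called injected. Protein in engulfed bacteria survives too, which possibly explains apparent differences between host lines. Both labels claim more than the separation delivers.

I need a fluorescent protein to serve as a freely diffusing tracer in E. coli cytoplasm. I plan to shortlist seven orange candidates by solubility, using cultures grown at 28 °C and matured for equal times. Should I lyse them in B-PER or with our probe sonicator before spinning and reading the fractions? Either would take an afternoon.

My "soluble fraction" is another such label, since it really means whatever didn't pellet. Aggregates would be my engulfed bacteria, giving the right signal from the wrong state. They can fluoresce brightly, and sonication can put them in the supernatant, probably as very small pieces. I could end up choosing a tracer that clumps. Chemical analysis, which rescues the seaweed measurement, won't distinguish two states of one protein.

I'll use the mild detergent, then, with no sonication: 4 mL of B-PER per gram, 15 minutes of rocking, and 10 minutes above 20,000 × g. After matching volumes, I'll divide supernatant fluorescence by supernatant plus pellet. The support is practical experience, and that is mixed, so I'll also lyse a few cultures both ways beside mEGFP. If that control extracts fully each time, a candidate that needs sonication comes off my shortlist.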